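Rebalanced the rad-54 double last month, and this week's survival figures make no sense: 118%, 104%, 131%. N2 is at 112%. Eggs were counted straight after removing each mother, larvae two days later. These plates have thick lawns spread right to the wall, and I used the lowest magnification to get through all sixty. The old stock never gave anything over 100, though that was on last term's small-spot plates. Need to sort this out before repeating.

I'm almost certainly undercounting eggs. N2 is over 100% too, which points to the assay rather than the rebalancing. Thick lawns hide eggs, especially at the wall and at low magnification, whereas two-day-old larvae are easy to see. I can't rescue these figures by normalising to N2, since the fraction missed will vary between plates.

For the repeat:

1. I'll go back to thin, small central spots of OP50, about 20 to 50 µl, well clear of the wall.
2. I'll count at higher magnification over a grid, including the bare agar, and move mothers every 8 to 12 hours to keep numbers manageable. Sixty plates can be split into batches, each with N2.
3. I'll count unhatched eggs at 24 hours and larvae at 48. Together they should match the initial count.
4. I'll confirm that each mother is off and that no eggs or larvae came across on the pick.

First, a quick check is to count a few thick-lawn N2 plates at low power, then again at high power. Extra eggs would confirm it, and N2 on small spots should come back at 98 to 100%.

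Even with missed eggs, that is a lot of survivors for a rad-54 double, as rad-54 null mothers give essentially none. If mine is a null, I need to check that I picked homozygotes and genotype the mothers after laying.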